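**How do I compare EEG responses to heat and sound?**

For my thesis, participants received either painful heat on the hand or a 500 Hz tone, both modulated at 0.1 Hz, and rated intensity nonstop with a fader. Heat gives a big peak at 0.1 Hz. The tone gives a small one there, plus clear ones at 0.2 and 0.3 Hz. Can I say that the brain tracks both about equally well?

Spectra like yours can arise when rating adds harmonics, scarcely altering the fundamental, while brief responses to rising loudness repeat and imitate an oscillation. Adding up the peaks could thus make sound look deceptively similar to heat.

Filter those transients out of both conditions identically, then compare only 0.1 Hz log power, less the average of the two flanking bins. Heat will probably hold up, whereas the tone may show nothing reliable. Support for this is still limited, so collect fader-free runs. Exclude harmonics unless they appear there, and meanwhile treat even the fundamental as provisional.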